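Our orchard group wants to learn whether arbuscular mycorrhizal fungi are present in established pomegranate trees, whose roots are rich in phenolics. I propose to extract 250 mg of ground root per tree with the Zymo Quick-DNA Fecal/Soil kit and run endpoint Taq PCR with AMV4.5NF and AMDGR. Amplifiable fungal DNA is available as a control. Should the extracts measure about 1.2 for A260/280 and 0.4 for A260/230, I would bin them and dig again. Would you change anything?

Test them before digging. In mature, colonised Garnica coffee roots, this kit's extracts give the mycorrhizal band at ratios around 1.1 and 0.3. Pomegranate is not an established case, but if it behaves similarly you would be binning good templates.

Run undiluted, 1:10, 1:50 and 1:250 extract, each with and without a spike of control DNA. Require a positive spike-only tube and a blank no-template tube. Keep any extract giving an unspiked band near 300 bp, and sequence one band. Failing that, a suppressed spike calls for cleanup or re-extraction, preceded by further dilution only if 1:250 still suppresses it. A spike unaffected even by undiluted extract means scarce or absent target, so check colonisation and re-extract.

"Why would such dirty DNA work, and does your plan rely on knowing?"

Perhaps the contaminants inhibit very little once diluted, though that is only a guess. The plan doesn't rely on it, because the tubes show directly whether your DNA amplifies. Run the series and work at a dilution that succeeds unspiked.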